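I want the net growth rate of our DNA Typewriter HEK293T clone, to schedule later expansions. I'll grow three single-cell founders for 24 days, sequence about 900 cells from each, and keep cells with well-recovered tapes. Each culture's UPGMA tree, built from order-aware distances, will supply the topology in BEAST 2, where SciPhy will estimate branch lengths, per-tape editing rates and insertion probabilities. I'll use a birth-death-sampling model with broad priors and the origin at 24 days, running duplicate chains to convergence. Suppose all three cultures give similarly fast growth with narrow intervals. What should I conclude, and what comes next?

Agreement among three cultures would show that the procedure is repeatable, but all three pass through the same tree-building step and could share its bias. Duplicate chains only tell me that I have explored the posterior conditional on that tree.

I am less worried about the familiar confounding of birth, death and sampling fraction. Broad priors may leave each poorly determined, yet birth minus death can still be estimated, and the origin at 24 days anchors the timescale. Filtering on tape recovery should mostly act as thinner sampling, provided recovery is unrelated to lineage. Unequal editing among tapes and unequal insertion frequencies are already in the model.

The fixed topology is harder to dismiss. Order-aware distances use the sequential edits, but UPGMA can still group cells that acquired the same common insertions independently, and it must resolve ties arbitrarily where tapes have filled or stopped being informative. SciPhy cannot undo those joins. If true relatives are separated, their shared edits have to be explained as parallel events, which could lengthen terminal branches and push splits towards the founder. A tree with early splits and long tips looks like a rapidly growing, sparsely sampled population. I therefore suspect overestimation, although I am less sure of the direction than of the intervals omitting topological uncertainty. With 900 cells, a biased answer could look very precise.

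I would treat the fast rate as provisional and keep it out of the schedule for now. I will count each whole culture at harvest, correcting for any splits, and calculate ln(N)/24 as its average daily net growth. I will also analyse the same random 200 cells per culture with the topology fixed and then free, to see whether the constraint moves the estimate. If the tree-based rates disagree with the counts, the counts will set my expansion dates.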